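How often do I read "with" and think "within"? Today's reading offers two warnings. Host RNA found with purified virus shells gets called cargo, although cellular RNA comes through the same purification and nuclease treatment with no shells present. Perhaps cellular complexes protect it.

Then there are epithelial sheets, where rare reporter-positive cells can be lying on top of the layer. Flow cytometry counts them as members, and delivery looks better than it is. Neither method sees the boundary on which its claim depends.

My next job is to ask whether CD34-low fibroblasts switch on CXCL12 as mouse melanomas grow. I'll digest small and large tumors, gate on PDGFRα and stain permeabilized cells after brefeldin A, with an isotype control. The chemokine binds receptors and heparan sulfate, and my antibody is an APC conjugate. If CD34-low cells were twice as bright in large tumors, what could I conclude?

My unseen boundary is the plasma membrane. Chemokine sitting on it would be counted just as those overlying cells are. CD34-low fibroblasts in this model carry mostly surface CXCL12, so a richer supply from neighbors might brighten them, and I would announce induction where none occurred. I could claim only more cell-associated staining.

A permeabilized stain cannot distinguish synthesis from capture, even with brefeldin A and a clean isotype. At both tumor sizes, then, I'll stain a matched aliquot cold and intact before fixing and permeabilizing it. After background correction, total minus surface will give me a rough internal figure. I'll also sort both subsets for qPCR, since endocytosis could raise that figure. I'll write "increased production" only if internal protein and transcript rise together.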